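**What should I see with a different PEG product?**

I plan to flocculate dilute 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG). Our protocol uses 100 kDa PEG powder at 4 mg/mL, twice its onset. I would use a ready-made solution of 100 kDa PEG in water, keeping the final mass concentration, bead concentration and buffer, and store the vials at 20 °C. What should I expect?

**Best answer**

People often worry about PEG adsorbing and bridging the beads, but that is a concern for hot samples, and yours stay at 20 °C.

You are also carrying a dose between reagents, which misleads when they differ in a property that the dose depends on. With these beads, moving to 2–8 kDa PEG raises onset about 40–50-fold, to 80–100 mg/mL, possibly because small coils enter the coating. But that requires a change of chain length, and both your products are 100 kDa.

Use 4 mg/mL as written. Expect strings and branched clusters to develop over a day to two weeks. They may not settle, so follow them by microscopy or light scattering as usual.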